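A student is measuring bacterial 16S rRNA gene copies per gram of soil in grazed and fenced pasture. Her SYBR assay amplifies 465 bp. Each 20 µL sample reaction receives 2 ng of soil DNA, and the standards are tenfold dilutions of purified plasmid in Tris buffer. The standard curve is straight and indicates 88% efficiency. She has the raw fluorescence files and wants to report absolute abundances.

Converting Cq to copies assumes that standards and samples amplify equally well, yet with long amplicons, efficiency can depend on a well's total DNA.

**1. Why is her straight line insufficient?**

It contains no information about the soil wells. Her standards hold very little DNA and may amplify poorly without the line revealing it. They then cross the threshold late, making soil estimates severalfold too high.

**2. What should she change?**

She should put non-target DNA lacking primer sites, such as pUC19, into the master mix for standards, samples and blanks. One microlitre of 1 ng/µL stock per reaction gives 0.05 ng/µL. She should also linearize her standard.

**3. How will she know it worked?**

She should export fluorescence without baseline subtraction, let LinRegPCR estimate baselines, and fit log10 fluorescence against cycle across four to six exponential cycles. Each well's percent efficiency is 100 × (10^slope − 1). Standards and samples should agree, within 70–110%. The evidence comes from one laboratory and not every mix responds, so she should run both versions.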